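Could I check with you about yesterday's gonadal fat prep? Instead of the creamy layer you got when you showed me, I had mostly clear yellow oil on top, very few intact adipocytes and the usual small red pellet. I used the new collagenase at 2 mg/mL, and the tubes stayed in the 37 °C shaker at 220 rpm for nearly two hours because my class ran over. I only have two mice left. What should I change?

The oil is from burst adipocytes, almost certainly because the digest was too long and too rough. Next time use 1 mg/mL collagenase in buffer with 2 to 4% BSA, at 37 °C and about 100 rpm. Check every ten minutes from 20 minutes, and stop when it's milky with a few fragments left, usually at 30 to 45.

Filter through 250 µm mesh, let the cells float for five minutes and wash by removing the liquid underneath. Use wide-bore tips and warm buffer, and keep them off ice.

The new collagenase could also be harsher, so use just one mouse first, comparing 0.5 and 1 mg/mL, plus the old lot if there's any left. If only the new lot gives oil, borrow a proven one for your last mouse.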